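A geneticist who deletes some noncoding DNA and sees a nearby gene change will naturally assume that a regulator has gone. But deletions can also remove the stop signs for transcription. Stray RNA then runs into the neighbour, and may account for the change.

A microbiologist might similarly trust that removing ATP synthase's catalytic part removes just one source of cellular fuel. In starved Zymomonas bacteria, other sources falter too, and nobody knows why. Both researchers risk explaining everything by the one thing they meant to alter.

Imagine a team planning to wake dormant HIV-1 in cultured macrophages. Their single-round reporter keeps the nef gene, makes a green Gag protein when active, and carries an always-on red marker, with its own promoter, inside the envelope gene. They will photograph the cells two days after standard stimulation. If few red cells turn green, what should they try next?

They too have edited a region with more than one role. The envelope gene spans the gap between the two coding pieces of tat and rev, whose products boost viral transcription and carry RNA out of the nucleus. In T cells, a marker in that gap can deplete both, making a faulty reporter resemble deep dormancy. Results differ among laboratories, and in macrophages this remains a suspicion.

A stronger drug cocktail could conceal the fault. The team should instead compare tat/rev RNA from the reporter and its unmodified parent, then supply Tat and Rev separately. A shortage should show as low RNA and improved green output on supplementation. The preferred reporter has its marker downstream of both genes' second coding pieces, even though Nef is lost. Comparisons need equal proportions of infected cells, because a bigger dose alone can make dormancy look rarer.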